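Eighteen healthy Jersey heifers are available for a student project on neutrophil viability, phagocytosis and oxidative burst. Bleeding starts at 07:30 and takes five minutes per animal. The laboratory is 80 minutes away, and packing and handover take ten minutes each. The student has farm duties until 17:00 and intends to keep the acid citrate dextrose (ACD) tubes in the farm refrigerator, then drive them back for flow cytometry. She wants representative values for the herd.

Send the blood ahead with a driver so that isolation starts within three hours of the first bleed.

**1. Why will the refrigerator not do?**

Neutrophils are short-lived, and neither cold nor choosing ACD over EDTA keeps them for a working day. Expect many preparations to fall below 80% viability by six hours. Her samples would wait about eleven, when roughly a third of the cells may be apoptotic and oxidative burst is reduced.

**2. How many heifers fit into one delivery?**

From 180 minutes, subtract 80 for travel, 20 for packing and handover, and 20 as a margin. The remaining 60 minutes allow twelve animals. She could bleed nine on each of two mornings, with a labmate starting isolation by 10:30.

**3. How can she confirm the schedule?**

Because evidence for the limit is sparse, she should isolate paired tubes immediately and at her longest delay. She should gate out only debris, identify neutrophils with a granulocyte marker, and divide those negative for both annexin V and propidium iodide by all neutrophils. She should then count the preparations reaching 80%, since averages hide failures.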